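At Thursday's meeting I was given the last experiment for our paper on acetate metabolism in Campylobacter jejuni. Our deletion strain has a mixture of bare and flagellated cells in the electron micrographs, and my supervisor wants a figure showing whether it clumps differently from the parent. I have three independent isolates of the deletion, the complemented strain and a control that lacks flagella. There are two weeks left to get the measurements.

First I must put the cells in Mueller-Hinton broth with 0.002% Tween-20. With some flagella remaining, our mutant could settle normally in PBS or ordinary broth, and my figure would miss a real defect even with perfect controls.

That makes six strains from overnight plates, each in triplicate glass tubes. Every tube will hold 5 mL at OD600 1.0, including 10 µL of 1% Tween-20. I will read the top milliliter right away, park the rack at room temperature where nobody will bump it, and sample the top again at 24 and 48 hours. I will plot 100 × (baseline OD − later OD) / baseline OD, with 24 hours as the primary endpoint because the mutant may eventually catch up.

I cannot assume that this little-tested recipe suits our gene. Week one will therefore include PBS and detergent-free broth, followed by separate tubes read earlier if mutant and parent both clear. Week two is for fresh cultures under fixed conditions, checking that complementation reverses any defect. All the media go in the paper.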